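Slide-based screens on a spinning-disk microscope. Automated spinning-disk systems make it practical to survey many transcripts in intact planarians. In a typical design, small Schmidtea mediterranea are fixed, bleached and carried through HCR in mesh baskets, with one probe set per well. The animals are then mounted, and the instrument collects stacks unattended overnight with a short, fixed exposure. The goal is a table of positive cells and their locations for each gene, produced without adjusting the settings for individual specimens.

Short exposures leave little margin for faint cells, and out-of-focus haze reduces contrast further in thick specimens. As with point scanning, the remedy begins with the labeling.

After bleaching, move every basket into DEEP-Clear S1 for 30 minutes at 37°C, then wash in 5× SSC containing 0.1% Triton X-100. Although sold on its merits as a depigmenting step, this treatment makes cells considerably brighter and interior labeling more uniform. The traditional proteinase K digest delivers mainly the second benefit and is redundant after S1.

Take the plate out of the incubator once hybridization ends. Four 30-minute probe washes at around 23°C yield about three times the signal of washes at 37°C. The price is lower stringency, so reserve wells for biological negatives and for animals without probe.

After amplification and post-fixation, mount in ProLong Glass, which prevents drift overnight. Scale S4 is unsuitable because HCR fluorescence is lost in it.

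Experience covers only a few transcripts. Before screening, examine single interior planes, graph cell intensity against depth, and check the software against hand counts.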